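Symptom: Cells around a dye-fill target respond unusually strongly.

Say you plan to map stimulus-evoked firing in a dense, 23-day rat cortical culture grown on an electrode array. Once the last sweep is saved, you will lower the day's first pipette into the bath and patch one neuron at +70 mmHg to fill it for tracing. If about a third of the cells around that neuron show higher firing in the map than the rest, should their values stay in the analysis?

Differences in an evoked firing map arise from the cells' own properties, their connections and their positions relative to the stimulating electrode. Patching adds another source when it comes shortly before the measurement. In dense rat cortical cultures, a pressurized approach and indentation trigger a calcium plateau in roughly a third of neighboring neurons, leaving them briefly more excitable. That is why firing measurements made after a nearby seal are normally delayed by 10 minutes.

Here, the map is saved before any pipette enters the bath. No outflow or indentation has acted on the culture when the spikes are recorded. Whether the extra excitability after patching comes from the calcium or from the accompanying depolarization, neither can alter sweeps already on disk. The resemblance in the fraction of cells is no reason to blame the pipette.

Keep the strongly responding cells and analyze the whole map by your usual criteria. Go straight from the final sweep to the dye fill, with no added pause.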